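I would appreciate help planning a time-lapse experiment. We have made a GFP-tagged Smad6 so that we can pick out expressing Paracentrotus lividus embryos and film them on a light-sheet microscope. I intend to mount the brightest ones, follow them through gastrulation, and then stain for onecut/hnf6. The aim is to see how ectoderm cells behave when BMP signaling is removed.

Choose an expression level that abolishes msx but leaves chordin on before you film anything. Your brightest embryos are the likeliest to have lost Nodal responses as well. With untagged mRNA, onecut/hnf6 expands dorsally below about 180 µg/ml, whereas above about 220 µg/ml Nodal targets are suppressed and it occupies the whole ectoderm.

Your fusion needs its own calibration. Inject a range of doses, group embryos by brightness, and stain samples for both markers, scoring chordin at swimming blastula. Either blockade removes msx, so only retained chordin justifies interpreting the movies as BMP loss.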